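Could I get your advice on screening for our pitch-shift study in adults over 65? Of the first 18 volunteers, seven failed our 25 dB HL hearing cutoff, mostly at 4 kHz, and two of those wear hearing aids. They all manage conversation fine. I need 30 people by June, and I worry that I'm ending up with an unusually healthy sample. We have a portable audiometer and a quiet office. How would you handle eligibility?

I'd relax the cutoff to 40 dB HL or better, averaged over 0.5, 1 and 2 kHz in each ear, and record 4 kHz without excluding on it. Loss at 4 kHz is very common after 65, and voice pitch is carried mainly by the lower harmonics. Your current rule does select unusually good hearers, and the new one will probably recover most of your five unaided volunteers, so invite them back once any ethics amendment is approved.

I'd exclude hearing aid users from the main sample. Aids add delay and compression, while removing them changes the feedback those people are used to. If they matter to your question, test them unaided as an exploratory group. Also exclude neurological or voice disorders and differences between ears above about 15 dB on that average, and include a brief cognitive screen such as the MoCA.

Measure actual thresholds from 250 Hz to 8 kHz. An office can inflate low frequency thresholds, so use insert earphones if possible and test a young colleague with good hearing there first. If they also look poor at 250 and 500 Hz, suspect the room. For an unexpected individual failure, check for wax and reseat the earphone. Suggest an audiology visit to anyone with previously unrecognized loss or asymmetry.

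Use the same feedback gain for everyone, typically about 10 dB above their voice level, and check comfort. After the main task, confirm that they can hear your shift size with a short listening test. Use that as a descriptive measure, since people can compensate without noticing a shift.

Write the rule down before examining responses, include hearing threshold as a covariate, and report whether the pattern holds in those meeting the original cutoff. If you're comparing against young adults, that check matters most, because age and hearing will be confounded. With roughly 16 of 18 eligible, plan to screen about 20 more to cover dropouts and unusable recordings.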